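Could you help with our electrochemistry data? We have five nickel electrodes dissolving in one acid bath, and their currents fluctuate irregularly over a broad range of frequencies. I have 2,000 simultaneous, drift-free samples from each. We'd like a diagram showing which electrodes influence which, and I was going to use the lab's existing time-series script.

Build the diagram two ways, because electrode kinetics can be nonlinear. Just a few such couplings can make a linear script connect unrelated electrodes across the bath, with apparently convincing significance.

1. Calculate partial directed coherence (PDC) from an autoregressive fit, screening edges against at least 100 phase-randomised surrogates.

2. Calculate partial mutual information on mixed embedding (PMIME). For each current, keep selecting the lagged variable with the greatest conditional mutual information about its future, using nearest-neighbour estimates, until nothing significant is added. Cover every plausible delay. Score each driver as I(future; its selected lags | other selected lags)/I(future; all selected lags), where I is mutual information. Nonzero scores are edges.

3. Compare them. If PDC gives a much fuller, conflicting diagram, set all of it aside, including the linear-looking parts, and favour PMIME.

4. Ask whether influence travels only within certain frequency bands. PMIME can fail there, and if that influence is also nonlinear, neither diagram is dependable.

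The evidence is limited and labs disagree, so verify your choice on simulated currents with known connections.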